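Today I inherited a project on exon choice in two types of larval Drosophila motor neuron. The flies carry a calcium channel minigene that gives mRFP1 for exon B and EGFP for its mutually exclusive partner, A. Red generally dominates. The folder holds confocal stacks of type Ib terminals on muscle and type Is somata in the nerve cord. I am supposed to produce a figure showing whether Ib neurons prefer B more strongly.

Cell type and compartment change together in these stacks. I should expect terminals to show a stronger preference for the dominant exon, even with freely diffusing fluorophores, so Ib could come out ahead without splicing any differently. That expectation rests on one gene, and there is no conversion factor I can borrow.

First I need Ib somata and Is terminals, so that I can compare matching compartments. I also need flies with the colors reversed. I will hold the settings constant and leave out red aggregates.

Calling the present line's red/green R1 and the reversed line's green/red R2, I get molar B:A from sqrt(R1 × R2), separately for each type and compartment. Red's detection efficiency, sqrt(R1/R2), should be similar between types, though scatter of roughly a fifth would not surprise me.

Then I will calculate log2[(terminal B/A)/(somatic B/A)] per animal and test it two-sided. Positive values in both lines would mean the enrichment follows B, while opposite signs would implicate color. Neighboring somata or faulty background subtraction could fool both lines, so I will try a sparser driver and several background estimates. My axis label will say "reporter ratio."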